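Bright specks mark the actin-organising complex ARP2/3 in well-preserved, antibody-stained leaf cells. After ordinary aldehyde fixation and detergent, the signal can be missing, probably because the complex was inadequately anchored. Applying an additional crosslinker beforehand retains it.

In Toxoplasma cysts, continuous detergent removes a membrane-associated protein from the rim, especially in older specimens, creating an apparent relocation that a brief exposure avoids. Both preparations subtract loosely attached material and leave a believable pattern behind.

**A case to work through**

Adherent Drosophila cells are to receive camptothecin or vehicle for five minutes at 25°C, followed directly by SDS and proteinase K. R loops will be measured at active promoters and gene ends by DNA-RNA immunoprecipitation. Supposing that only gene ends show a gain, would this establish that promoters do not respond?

A map made after extraction shows where material survived, so uneven loss can pose as biological specificity. Promoters might be the equivalent of the stripped rim. Wherever camptothecin holds topoisomerase I on DNA, SDS leaves a permanent nick, probably freeing adjacent hybrids to unwind. Immediate lysis masks gains in human cancer cells, and should be suspected of doing so in fly cells.

Here protection comes from resealing, with no change of fixative or detergent. Wash out the drug and allow about 15 minutes in fresh medium at the cells' growth temperature before lysis. Confirm that trapped complexes approach baseline, since the timing may differ in flies. Compare with immediate lysis: if extraction is hiding promoter gains, they should appear after recovery.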